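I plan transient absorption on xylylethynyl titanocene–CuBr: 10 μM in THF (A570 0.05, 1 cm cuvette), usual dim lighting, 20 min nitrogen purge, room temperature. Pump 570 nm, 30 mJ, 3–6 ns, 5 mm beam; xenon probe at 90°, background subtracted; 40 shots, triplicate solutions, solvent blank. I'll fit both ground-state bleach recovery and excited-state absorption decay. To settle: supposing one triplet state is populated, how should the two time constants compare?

The bleach reports molecules missing from the ground state, while the excited-state absorption reports molecules in the triplet. If the triplet returns directly to the ground state, both follow one population. Overlap between their spectra changes the amplitudes but not the time constant.

The main thing that could separate them is photodecomposition, since a destroyed molecule stays bleached and its products may absorb. Your pulse carries roughly 140 nmol of photons through about 0.2 mL containing 2 nmol of complex, enough to excite most molecules in the beam. However, that is only about 7% of a 3 mL sample, so 40 shots take the average molecule through the triplet roughly three times. A decomposition yield of 1% would cost about 3% of the sample and leave about a 1% offset per trace. Serious distortion needs a considerably higher yield, which seems unlikely with CuBr bound between the alkynes and restraining their coupling. Gradual loss would also mainly reduce amplitude. If photoproducts dominated instead of a recovering triplet, you would see a persistent bleach and a falling A570.

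Scattered pump light and emission could also distort the traces, particularly as the bleach can be only a few hundredths of an absorbance unit. Scatter is confined to the instrument response, though, and emission is removed provided your background includes a pump-only trace of the sample.

I would expect the two time constants to agree within fitting error, each giving the triplet lifetime under your purge conditions. Fit from just after the instrument response, and compare the absorption spectrum before and after the 40 shots. Matching decays that return to baseline, with an essentially unchanged spectrum, would support a single triplet returning cleanly to the ground state.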